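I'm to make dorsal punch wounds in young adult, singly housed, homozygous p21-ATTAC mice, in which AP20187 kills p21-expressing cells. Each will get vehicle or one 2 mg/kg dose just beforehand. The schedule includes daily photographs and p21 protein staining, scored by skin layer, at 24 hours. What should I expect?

I'm relying on a tool to remove a population, and any members it misses can keep working and hide the effect. That would take weak or mistimed killing. In this line, heterozygotes can show no delay at this dose, probably because one copy makes too little caspase. Dosing on day 3 can also fail, since p21 appears from stored mRNA in as little as 90 minutes and matters most early.

But my mice have two copies and are dosed at wounding, which are the conditions under which the regimen works. I expect fewer p21-positive dermal cells, and larger wounds on days 1–3. Labs' results vary, so I'll check that expectation against the scheduled stains and photographs, and run the protocol as written.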